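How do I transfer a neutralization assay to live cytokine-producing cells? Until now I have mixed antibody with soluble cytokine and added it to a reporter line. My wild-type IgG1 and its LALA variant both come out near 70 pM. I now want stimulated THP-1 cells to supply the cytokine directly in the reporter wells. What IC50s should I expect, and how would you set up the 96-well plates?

Expect wild type to stay near 70 pM and LALA to rise to roughly 700 pM. Premixing lets antibody bind before cytokine reaches a receptor. With live producers, it must intercept locally concentrated cytokine for hours, which appears harder even at equal bulk levels. Wild-type IgG1 seems to compensate by anchoring to CD64 at the source. If you assume LALA stays put and wild type improves, both guesses can be tenfold too low.

1. Remeasure each baseline by premixing antibody with conditioned medium, using the same reporter readout.
2. Allow for wild type at about baseline and LALA at 5-20 times baseline. Start about a hundredfold above the highest expected IC50. For you, twelve threefold dilutions from 100 nM will do.
3. Prime the THP-1 cells overnight with 10 ng/mL IFNγ and confirm CD64 expression.
4. Begin with 250,000 producers and 20,000 reporters per well. Add antibody together with 8 µg/mL R848.
5. Read at the peak of an antibody-free time course, probably around 16 hours.
6. Fit four-parameter curves, verify both plateaus, and average log IC50s across experiments. Give each antibody's shift from baseline as well as the ratio between them.
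7. Test the explanation. If you can swap Fc regions in both directions, potency should follow the Fc in co-culture and remain unchanged in conditioned medium. Measure cytokine transcripts in case production has changed. If CD64 is responsible, blocking it should push wild type toward the LALA value.

Treat these numbers as range-finding guides. The evidence is limited to IL-23 and one producer line, with soluble values from a different readout. The reason for the penalty is inferred, and CD64 blockade remains untested in co-culture. Do not expect a wild-type advantage if your producers lack Fc receptors. Competing human IgG could also shrink it relative to bovine serum, and clinical benefit is unproven.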